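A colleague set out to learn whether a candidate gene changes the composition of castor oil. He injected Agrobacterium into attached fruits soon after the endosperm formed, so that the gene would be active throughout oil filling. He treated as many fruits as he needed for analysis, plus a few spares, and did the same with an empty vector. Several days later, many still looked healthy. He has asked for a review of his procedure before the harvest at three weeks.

This batch is unlikely to reach harvest, and he should prepare another now. Castor seeds injected 20 to 30 days after pollination almost all abort within 20 days, possibly because the endosperm is still dividing. An early inspection misses much of that loss. The essential change is to inject at about 40 days, when seeds cope better and oil synthesis peaks. By 50 days, too little synthesis remains to influence.

The repeat should run as follows.

1. Tag flowers at pollination. Near day 40, dissect spares to confirm that the endosperm is well defined, accumulating oil and not yet drying.
2. Expect to lose 50–60% of fruits even with careful technique. Calculate the number to inject as usable fruits needed/(survival fraction × fraction of survivors expressing). At 40% survival, six usable fruits require at least fifteen per construct, and more if some fail to express.
3. Grow Agrobacterium, such as AGL1, to an optical density of 0.2. Pellet the cells and resuspend them in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone.
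4. Leaving the fruit attached, insert a 0.33 mm needle through its wall into the endosperm. Pierce the seed a second time so that pressure can escape, then deliver about 300 µL. Treat empty-vector controls at the same age.
5. Log abortions regularly, and collect the survivors 20 days after injection.
6. Verify expression and compare fatty acids with the controls, remembering that earlier oil dilutes any effect. Compare losses too, because different survival between groups can bias the result.

The timing has not been widely tested, and the injection settings are workable rather than proven best. Whether gentler handling would save younger seeds is unknown. If his cultivar or greenhouse temperature leaves the stage in doubt, he should try 35, 40 and 45 days, follow each to harvest, and adopt the earliest that supplies enough expressing seeds.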